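Fat cells in a fly pupa crawl more slowly when they carry Utrophin-GFP, a reporter put there to show their actin, probably because it stabilises the filaments. Another reporter, GMA-GFP, alters speed for unknown reasons while giving normal pictures. Tracking nuclei in reporter-free animals exposes the bias.

I also read that slow calcium indicators, strongly expressed in the mouse dentate gyrus, make its normally quiet neurons more excitable, possibly through calcium buffering. Comparing two indicator-bearing groups wouldn't reveal that. What I take from both is that identical treatment doesn't guarantee natural behaviour.

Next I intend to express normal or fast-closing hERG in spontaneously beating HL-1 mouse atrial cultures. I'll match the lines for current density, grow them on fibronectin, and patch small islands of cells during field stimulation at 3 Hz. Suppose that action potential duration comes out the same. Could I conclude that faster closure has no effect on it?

Field stimulation is my version of the reporter, present in every recording, and I have nothing equivalent to the reporter-free pupa. The mechanism would be quite different, though. In human stem-cell clusters, paced beats can lose a duration difference that spontaneous beats show, probably because they start before the lines' voltages part late in diastole. For HL-1 cells that's just a suspicion, but it's enough to stop me dismissing a real gating effect.

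Turning down the stimulus won't help as lowering indicator dose does, because a captured beat still comes early. I'll switch it off for the first 1–2 minutes and compare duration, take-off potential and upstroke velocity at overlapping cycle lengths. If masking is at work, the fast-closing line should take off from a more depolarised voltage, with that gap disappearing under pacing. I'll pace as close to 1 Hz as their rhythm permits, and count uncaptured islands, which may have the longest action potentials.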